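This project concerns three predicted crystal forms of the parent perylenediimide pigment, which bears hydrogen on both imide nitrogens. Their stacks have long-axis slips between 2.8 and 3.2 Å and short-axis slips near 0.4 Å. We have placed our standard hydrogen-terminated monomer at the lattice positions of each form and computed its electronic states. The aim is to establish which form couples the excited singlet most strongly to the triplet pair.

We will use the standard dimers unchanged. In substituted perylenediimides, these slips can put side-chain atoms over the neighbouring core, and trimming them away distorts the coupling. The parent pigment has no side chains, so our monomer is already the whole molecule and needs no test with longer caps.

After mixing both charge-transfer configurations separately into the singlet and triplet-pair states, we will compute overlap-corrected couplings for the bright and dark excitons. The three forms will then be compared directly at one level of theory.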